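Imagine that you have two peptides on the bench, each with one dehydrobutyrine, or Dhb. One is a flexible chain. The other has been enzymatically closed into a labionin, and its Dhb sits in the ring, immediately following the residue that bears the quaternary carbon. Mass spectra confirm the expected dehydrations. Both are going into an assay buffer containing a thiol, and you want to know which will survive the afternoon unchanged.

Most of you will pick the ring, because its double bond looks hard to reach. Expect the opposite. Dhb in an open chain is already reluctant to accept a thiol. Building labionin beside it can activate it, probably because the ring forces its flat alpha carbon partway toward the shape it adopts after addition. Arguing from crowding alone can leave your predicted conversion more than ten times too low.

To see this, give each peptide, at 10 micromolar, 10 millimolar beta-mercaptoethanol in 20 millimolar Tris at pH 8.0 and 37 degrees Celsius. Keep things that gentle, or you may erase the contrast. After one hour and five hours, divide the signal at plus 78.01 daltons by the sum of adduct and parent. Anticipate almost nothing from the chain and mostly adduct from the ring by the later time.

Now, would all that adduct prove that cyclization failed and left dehydroalanine behind? It would not. Establish the ring separately, using iodoacetamide, fragmentation and LC-MS of a derivatized hydrolysate. And because our knowledge here comes from a single scaffold, measure any other position or ring type afresh.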